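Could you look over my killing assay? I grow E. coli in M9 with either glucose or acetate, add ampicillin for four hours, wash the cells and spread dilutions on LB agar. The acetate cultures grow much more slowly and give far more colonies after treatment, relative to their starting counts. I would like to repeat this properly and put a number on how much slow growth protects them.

Count the repeat in liquid. Wall-damaged survivors can die on LB agar, so fast cultures may be undercounted by tens of times while slow ones are barely affected, inflating the protection.

Before and after treatment, wash each culture and make at least three tenfold dilution series, out to sterility, in its own drug-free M9 medium. Incubate until no more wells turn turbid, read a most probable number table, and divide the final count by the initial one. Evidence for the bias's size is limited, so plate alongside and check agreement separately for glucose and acetate.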